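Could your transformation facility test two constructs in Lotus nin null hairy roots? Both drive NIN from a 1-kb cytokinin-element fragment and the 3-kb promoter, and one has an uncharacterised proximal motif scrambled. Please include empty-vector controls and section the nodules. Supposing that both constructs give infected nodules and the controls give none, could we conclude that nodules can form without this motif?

Swellings on hairy roots can be mistaken for nodules, but the sections will settle that.

You are mutating a site in a pared-down construct, and such constructs can make a site seem indispensable, perhaps because supporting sequence is missing. With this 1-kb fragment, mutating the Cyclops-binding element abolishes nodules that a 5-kb fragment would preserve.

That error, however, needs a lost process to misinterpret, and in your supposed result the nodules survive. The short enhancer may well reduce their number, but it can't undo the fact that they formed without the motif.

So yes, you could conclude that. Send the 1-kb constructs as they are, and we'll report the fraction of transgenic root systems bearing nodules for each.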